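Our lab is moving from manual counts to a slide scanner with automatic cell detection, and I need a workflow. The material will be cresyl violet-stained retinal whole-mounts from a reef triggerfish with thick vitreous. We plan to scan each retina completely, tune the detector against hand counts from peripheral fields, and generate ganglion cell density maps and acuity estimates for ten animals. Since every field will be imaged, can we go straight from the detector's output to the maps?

The usual workflow validates a detector on easy fields and trusts it everywhere, but agreement at the periphery does not validate the visual streak. A scanner depends on stained cells just as a person does. Triggerfish vitreous can cling along the central meridian, and mounts with remnants can have areas too faint to count. Software will still return a number there. If it misses half the peak cells, acuity, which varies as the square root of density, falls by about 30%.

Start by noting remnants during dissection and reserving spare retinas. Before running detection, inspect the raw images, comparing the meridian and expected peak with the periphery. Then let what you see determine the next step.

If there are faint areas, mask them as missing data, and do not let the software fill them in. You cannot recover the shortfall from the counts. Remnants are the leading suspect, so try a replacement retina with more thorough central removal.

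If staining is uneven or the streak looks interrupted, also run a paired check in a few fish. Clear one retina especially thoroughly, prepare the other as usual, stain them together and analyse them blind with the same grid and settings. Should pale, low-count patches line up with remnants and vanish in the cleared partner, that points to vitreous, and you should adopt the more thorough dissection. Should pallor persist in clean tissue, keep those areas excluded and review the staining procedure.

If the stain is even but the streak remains patchy, check crowded fields by hand and recalculate the peak at half the grid size. Where the gaps close, correct the detection or sampling. Where they recur across clean retinas, they may be real.

If the mounts are clean and even and central hand counts agree with the detector, proceed normally, treating displaced amacrine cells consistently. Release maps and acuities only for retinas evenly stained across the streak and peak.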